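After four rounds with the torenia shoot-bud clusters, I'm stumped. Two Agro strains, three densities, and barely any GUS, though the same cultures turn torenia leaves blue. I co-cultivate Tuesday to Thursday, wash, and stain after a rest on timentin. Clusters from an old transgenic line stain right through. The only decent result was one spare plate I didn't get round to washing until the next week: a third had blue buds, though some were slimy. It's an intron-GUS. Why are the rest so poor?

Most likely two days of co-cultivation is too short for these buds. Impatiens clusters can need six or seven. Your late-washed plate points that way, and the intron means its blue came from plant cells. The leaves and old line clear your cultures and stain. It's only one plate, so test it in torenia:

1. Split one batch and wash after 2, 4, 6 and 8 days, resting on timentin and staining all on day 12.
2. Limit slime by using your lowest density, blotting well, and co-cultivating at about 22°C with 100 to 200 µM acetosyringone. Use barely damp filter paper without agar (about 40 µL of medium per 100 mm dish), since low moisture restrains the bacteria. Watch for drying.
3. Keep unstained clusters from each on timentin, and pick the shortest duration giving near-maximal bud staining with clean regrowth.

If longer doesn't help, halve or briefly sonicate the clusters to expose the meristems, or regenerate from leaves if your line allows.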